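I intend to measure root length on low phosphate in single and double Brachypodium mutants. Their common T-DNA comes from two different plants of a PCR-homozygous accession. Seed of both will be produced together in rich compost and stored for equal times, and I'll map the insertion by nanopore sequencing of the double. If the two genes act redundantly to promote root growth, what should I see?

Seed age often confounds root assays, but yours will be matched by common production and storage.

I would look instead at letting one descendant represent both. Individuals that score alike at a marker needn't be alike along the adjoining chromosome, and breeding from them separately can lock in the difference.

Redundancy predicts shorter roots in the double. However, if your unsequenced single carried a linked variant that shortened roots on low phosphate, the gap could shrink or vanish. You would then give the first gene too much weight and overlook the second.

A clean insertion in one line doesn't certify its relatives. In Arabidopsis they can differ by a large neighbouring duplication that escapes both PCR and routine cultivation, probably owing to a mixed parent stock. That evidence concerns one locus, so for Brachypodium treat it as a possibility to test. Add the single to your nanopore run, sampling the seed lots you will assay. Assemble each separately and scan several hundred kilobases of each flank for depth around 1.5 or 2 times the genome median. If you see such a block, design a breakpoint PCR and test whether root length segregates with it.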